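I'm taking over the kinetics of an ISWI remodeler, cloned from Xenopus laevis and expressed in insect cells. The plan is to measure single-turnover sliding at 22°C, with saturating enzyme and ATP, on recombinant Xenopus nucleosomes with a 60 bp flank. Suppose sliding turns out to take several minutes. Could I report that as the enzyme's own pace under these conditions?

A slow rate on the field's default substrate makes me pause. Defaults are often borrowed from another organism, and a foreign partner can hold an enzyme back, probably by favouring its ground state. Yeast INO80 suffers this way on Xenopus nucleosomes, sliding them about 45-fold more slowly than yeast ones in the cold.

That explanation needs enzyme and histones to come from different species. My remodeler's gene is from the same frog as the histones, and making the protein in insect cells doesn't change its sequence. The default is already the matched substrate.

So yes, I could report it. I'll use the Xenopus nucleosomes as planned, fit the fraction remodeled to a single exponential, and give the rate constant with its temperature, DNA and flank length.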